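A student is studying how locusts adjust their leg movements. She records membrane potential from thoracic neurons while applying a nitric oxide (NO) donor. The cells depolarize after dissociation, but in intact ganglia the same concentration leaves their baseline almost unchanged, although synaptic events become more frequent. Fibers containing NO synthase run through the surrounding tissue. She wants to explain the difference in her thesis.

Question 1. Can she conclude that synaptic inhibition cancels the depolarization?

No. More synaptic events need not shift the baseline, and dissociation removes ambient NO as well as connections. If the fibers release enough NO continuously, the response may be saturated before she adds any. This is called occlusion.

Question 2. Which experiment should come first?

She should inhibit NO synthase in intact ganglia and retry the same donor dose, with time-matched vehicle ganglia for comparison. The incubation should be extended until any recovery levels off. Each response is the potential at a fixed time after application minus the potential before, measured between spikes. Blocking synapses with cadmium would be ambiguous, because it can also disturb NO production and calcium-activated target channels.

Question 3. How should she interpret the outcome?

Recovery toward the dissociated response supports occlusion, especially if the inhibitor and an NO scavenger each lower the baseline. The supporting evidence is limited and comes from snails, so locusts need these checks. Without recovery, she should examine incomplete inhibition, drug penetration, opposing input, and changes caused by isolation.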